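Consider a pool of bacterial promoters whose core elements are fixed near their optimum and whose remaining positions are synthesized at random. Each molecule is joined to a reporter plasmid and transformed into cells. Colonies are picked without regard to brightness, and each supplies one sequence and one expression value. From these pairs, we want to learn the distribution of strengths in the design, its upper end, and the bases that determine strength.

A variant enters the data only if it is synthesized, cloned and able to grow. Let f(x) be the synthesized distribution of strength x, and let s(x) be the probability of forming a colony relative to a harmless insert. We observe

g(x) = f(x)s(x)/S,

where S is mean survival. Treating g as f assumes that s is constant. For near-optimal promoters, however, most variants can be lost. Wherever s is zero, g is zero at any sample size, which creates a false ceiling on a plausible curve.

The shape of g cannot reveal this, but colony yield is proportional to S. Therefore, build two references where s should be near one: a library with a suboptimal spacer length and a library without promoter boxes. With equal DNA, identical competent cells and replicated assemblies,

S ≈ library yield / control yield.

A value below one by more than replicate error suggests selection.

The same reasoning applies to a motif m:

observed frequency = starting frequency × S(m)/S,

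where S(m) is the survival of its carriers. The starting frequency is ideally 1/4^k for k specified bases at a fixed site, and the promoterless library measures it with synthesis bias included. Sequence several dozen clones per library and compare with both baselines. Bright and dim survivors cannot serve as each other's baseline, since both were filtered.

Enrichment thus reflects survival, which a motif can improve by weakening transcription. To find its effect on output, fix it in an otherwise random library.

Next, ask whether s depends on protein production. Rebuild with reduced translation, including the former best promoter as a reference. Stronger promoters appearing only then implicate protein burden. If s depends on transcription or RNA, the false ceiling stays put.

Repression until measurement, single-copy constructs and unrelated reporters might flatten s, but they are untested. Empirical support covers only one host, vector and reporter, so treat g as f only when your own yield and composition approach the controls. Otherwise, the strongest recoverable value is a lower bound on the maximum.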